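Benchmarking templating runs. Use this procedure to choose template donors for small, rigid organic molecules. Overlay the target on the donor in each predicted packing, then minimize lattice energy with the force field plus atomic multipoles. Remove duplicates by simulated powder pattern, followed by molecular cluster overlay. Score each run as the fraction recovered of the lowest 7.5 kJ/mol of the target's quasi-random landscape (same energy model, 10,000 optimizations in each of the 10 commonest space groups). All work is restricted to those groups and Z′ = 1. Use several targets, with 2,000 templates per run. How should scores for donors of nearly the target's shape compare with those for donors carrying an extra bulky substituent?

Let's start with what earns a point. We score when a starting structure relaxes into a distinct low-energy minimum on the reference list. A donor of nearly the target's shape supplies cells and contacts that already suit the target, so many starts should lie near good minima. With a bulky donor, we leave a hole where the substituent was. The cell must collapse and the molecules shift, losing much of the inherited packing information.

Now suppose templating conveyed nothing useful. We would still recover some structures, because 2,000 minimizations amount to a modest search in themselves. Could that hide the donor effect? It would if the landscape were so simple that almost any 2,000 starts found everything. That may happen for an easy target, but a 7.5 kJ/mol window usually includes rarely found minima, and we have only about 200 starts per space group on average. We should expect it to narrow some gaps without erasing the trend across targets.

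We might also worry that the reference misses structures, so that a donor gets no credit for finding them. To reverse the ranking, those omissions would have to be numerous and found preferentially by the bulky donors. With 100,000 optimizations for a small, rigid molecule at Z′ = 1, the low-energy region should be close to converged. The templates share its space groups and energy model, and every donor is scored against the same list, so a few omissions should barely move the comparison.

We should therefore expect donors of nearly the target's shape to score higher on average, with bulky donors giving lower but nonzero recovery. Individual pairs may tie or swap, particularly where similar shapes have different hydrogen-bonding patterns, but the procedure is a sound way to choose donors.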